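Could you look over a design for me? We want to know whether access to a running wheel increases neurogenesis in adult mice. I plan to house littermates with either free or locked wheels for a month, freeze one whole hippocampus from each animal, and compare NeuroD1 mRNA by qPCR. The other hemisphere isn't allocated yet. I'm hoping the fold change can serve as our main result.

RNA from a whole hippocampus comes from a few progenitors and a great many older cells, and qPCR adds their contributions together. A good marker of individual progenitors can therefore be a poor measure of their number.

This failure is known in untreated cultured slices from week-old mice, where NeuroD1 mRNA stays level as granule cell production falls by around ninety percent. One possibility is that cells maturing in culture leave the gene on. Another is that mature neurons normally contain enough transcript to hide changes in progenitors. Neither is established, but the second would affect your fresh tissue too.

Give both groups BrdU on the same schedule, using your approved in vivo protocol, and allow labelled cells time to differentiate. Fix the spare hemisphere and count BrdU/Prox1 double-positive cells throughout the dentate gyrus, blind to housing.

In the frozen half, measure doublecortin (DCX) alongside NeuroD1. DCX shows the direction of change in those untreated slices, but here either transcript needs to move with a clear change in counts before you trust it. Make the counts your main result.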